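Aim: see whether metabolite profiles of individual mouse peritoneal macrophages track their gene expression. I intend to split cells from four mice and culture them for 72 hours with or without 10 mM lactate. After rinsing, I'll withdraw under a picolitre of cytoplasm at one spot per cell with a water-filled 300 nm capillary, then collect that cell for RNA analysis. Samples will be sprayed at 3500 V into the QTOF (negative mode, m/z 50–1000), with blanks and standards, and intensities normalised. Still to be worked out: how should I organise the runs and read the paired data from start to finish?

Could tip position create apparent differences between cells? Small soluble metabolites diffuse across a macrophage in roughly a second, and the cell holds only a few picolitres, so one spot should represent its cytosol well.

Split each mouse's cells across both conditions, keep rinse-to-sampling times constant, and lyse each cell immediately under a shared sample ID. Randomise MS order, intersperse blanks and standards, and balance RNA batches. Remove background features, correct drift, normalise, and drop pairs failing either quality check. Test lactate effects using the four mice as paired replicates. Finally, correlate metabolites with transcripts within each mouse and condition, control false discoveries, and trust associations that recur across mice.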